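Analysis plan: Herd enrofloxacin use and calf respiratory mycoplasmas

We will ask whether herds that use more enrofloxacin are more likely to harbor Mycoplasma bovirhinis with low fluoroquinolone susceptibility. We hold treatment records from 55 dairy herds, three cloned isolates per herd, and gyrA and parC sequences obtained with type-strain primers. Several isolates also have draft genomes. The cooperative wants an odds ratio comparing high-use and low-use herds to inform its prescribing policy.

The outcome must be established before any model is fitted. M. bovirhinis frequently carries parC′, a divergent homolog, beside parC. A Ser80 substitution confined to ParC′ leaves our existing parC read looking normal. We could thus misclassify around half of the mutants, and differences in parC′ carriage between herds could bias the odds ratio either way.

1. We will identify homologs in the draft genomes by tblastn, using ParC as the query and genetic code 4. Hits near 76% identity will be retained and distinguished from GyrA. If none appears, we will measure minimum inhibitory concentrations (MICs) among isolates with wild-type or failed parC reads and sequence the genome of one with a high value.

2. We will build separate gyrA, parC and parC′ assays yielding 450–550 bp. These will span GyrA codons 70–90 and ParC codons 67–87, numbered as in Escherichia coli. Primer 3′ ends will sit on homolog-specific flanking bases, with specificity verified by sequencing products from a carrier of both genes.

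3. Every cloned isolate will receive all three assays. A single missing homolog is acceptable with working controls, whereas two missing homologs require retesting.

4. The outcome will be coded 1 for a GyrA Ser83 substitution plus a Ser80 substitution in ParC, ParC′ or both. It will be coded 0 when all ParC homologs present are wild type. Remaining genotypes will go to MIC testing.

5. Because support for parC′ is associative and limited to Japan, we will check MICs in a subset that includes isolates coded 0 and those with Ser80 altered only in ParC′. Slight overlap is expected, but unexplained high MICs will trigger a search for another copy.

6. We will then fit a logistic regression of outcome on herd use, with a random intercept for herd. The odds ratio will describe predicted MIC group rather than treatment failure, as clinical breakpoints are not established.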